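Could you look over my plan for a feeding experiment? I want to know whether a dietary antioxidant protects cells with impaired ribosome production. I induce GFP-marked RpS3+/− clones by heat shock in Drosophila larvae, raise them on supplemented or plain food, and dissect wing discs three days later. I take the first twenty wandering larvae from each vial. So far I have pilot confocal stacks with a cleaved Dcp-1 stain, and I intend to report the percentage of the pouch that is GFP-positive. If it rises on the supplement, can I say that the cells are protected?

Not yet. The most important change is to sex the larvae. Minute clones cover substantially less of the pouch in males than in females, sometimes with hardly any overlap. A supplemented sample that happens to contain more females will look protected even if the antioxidant does nothing.

1. Sort larvae before dissection. Male gonads appear as large, clear ovals in the posterior fat body. Use one sex throughout, or dissect and analyse each separately.
2. Put plain-food controls of the same sex in every heat-shock batch, since coverage also shifts between batches.
3. Divide GFP-positive area within the pouch by total pouch area for each disc. Compare diets within sex and batch.
4. Score the fraction of Dcp-1-positive loser cells within about two cell diameters (8 µm) of wild-type cells, and separately in clone centres. Image the full depth, because dying cells tend to lie basally.
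5. Read the two measures together. More coverage with less border death supports protection from competitive killing. More coverage with unchanged border death suggests altered growth. Death can also fall without any gain in coverage.

The sexes themselves show why you need both measures: their coverage differs, yet their border death does not detectably differ. Report any gap as lower coverage in males, without calling it stronger competition, because the mechanism is unknown.

If your hs-FLP is on the X chromosome, moving it is unlikely to help. The gap persists with autosomal FLP and is absent in neutral clones. You can run those two controls if you suspect uneven induction in your stocks.

The evidence comes from a single laboratory, so measure the gap under your conditions using brothers and sisters from one plain-food vial. Use your existing pilot to settle the staining and imaging, and base the diet comparison on newly sexed larvae.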